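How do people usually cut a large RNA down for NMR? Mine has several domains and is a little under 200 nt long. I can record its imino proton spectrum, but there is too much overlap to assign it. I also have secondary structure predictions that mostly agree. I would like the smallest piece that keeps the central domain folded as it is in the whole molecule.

Native folding can vanish and return as an RNA gets shorter, probably because severed strands mispair until they too are removed. It can also depend on one terminal nucleotide that predictions miss.

So remove 10, 20, 30 nt and onward from both ends, overlaying each imino spectrum on the parent's under matched conditions. Recombine your primers for unequal cuts, including lengths below any failures. Between neighbours that differ, even two failures, test every nucleotide, one end at a time. Keep the shortest piece with all core peaks and no new ones. Evidence for this sensitivity is limited, but the scan will test it for your RNA.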